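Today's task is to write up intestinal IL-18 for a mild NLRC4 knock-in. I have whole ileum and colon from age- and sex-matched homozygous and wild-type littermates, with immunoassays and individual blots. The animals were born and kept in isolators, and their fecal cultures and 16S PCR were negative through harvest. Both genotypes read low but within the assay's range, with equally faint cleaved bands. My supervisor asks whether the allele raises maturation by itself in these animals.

The negative cultures and 16S PCR tell me that these isolator mice were germ-free. I would distrust similar readings from a colonized colony, where commensals induce enough IL-18 in both genotypes to bury a mild effect. Here that source is absent, and the low wild-type values fit. There is nothing to gain from rederivation, so the ordinary littermate comparison is the right one.

I will normalize IL-18 to tissue weight and estimate mutant minus wild type separately for ileum and colon, with confidence intervals and each mouse counted once. I will also quantify the 18 kDa band against a loading control, keeping it distinct from the 24 kDa precursor, since the question concerns maturation.

If those numbers bear out what I see, I will report no detectable increase in baseline maturation under these conditions and state how large an increase the intervals still allow. That answers my supervisor's question. Whether the allele responds differently when microbial ligands are present is a separate matter, on which I will make no claim.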